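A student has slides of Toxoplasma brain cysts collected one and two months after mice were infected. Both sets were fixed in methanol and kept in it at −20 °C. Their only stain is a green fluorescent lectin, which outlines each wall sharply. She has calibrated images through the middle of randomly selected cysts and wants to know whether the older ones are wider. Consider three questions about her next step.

**Most people would simply measure and compare diameters. Is that appropriate?**

Yes. She should trace each wall, calculate diameter as 2 × √(area/π), and compare the identically prepared groups.

**When would methanol undermine cyst measurements?**

Methanol fixation and storage dim periodic acid–Schiff fluorescence, making amylopectin seem scarcer. That measurement calls for 30 minutes in 4% paraformaldehyde, followed by storage in phosphate-buffered saline at 4 °C.

**Does she need new slides?**

No. She is measuring clearly visible wall outlines, so amylopectin brightness never enters her result.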